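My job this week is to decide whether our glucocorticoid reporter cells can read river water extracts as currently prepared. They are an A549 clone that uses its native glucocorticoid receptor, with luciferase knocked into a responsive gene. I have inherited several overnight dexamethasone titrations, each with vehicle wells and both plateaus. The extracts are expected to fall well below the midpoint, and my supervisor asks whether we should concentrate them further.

Can I trust these curves? I would doubt them if the receptor came from transiently transfected plasmids, whose uneven copy numbers may make a sensor seem far less sensitive. Here the receptor is native and the reporter is chromosomal, so there is nothing to integrate.

I will fit the existing data with a four-parameter logistic and find where responses become graded and exceed the vehicle mean plus three standard deviations. If the expected dexamethasone equivalents fall below that, I will recommend further concentration and check spiked extracts for matrix interference.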